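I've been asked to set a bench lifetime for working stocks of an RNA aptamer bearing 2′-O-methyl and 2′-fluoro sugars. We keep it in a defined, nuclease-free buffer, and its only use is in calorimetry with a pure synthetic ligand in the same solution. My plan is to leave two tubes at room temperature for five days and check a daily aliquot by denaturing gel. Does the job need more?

I should ask what this RNA will actually touch. Were it headed for blood, I'd want several human sera and a comparator aptamer, because a mild serum and a reactive one can give half-lives over tenfold apart. But both the stock tube and the calorimeter contain nuclease-free buffer, so serum nucleases have no bearing on the lifetime I'm setting. Testing in that buffer is the direct measurement. I'll run the two tubes, compare each day's intact band with the starting one, and base the bench lifetime on that time course.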